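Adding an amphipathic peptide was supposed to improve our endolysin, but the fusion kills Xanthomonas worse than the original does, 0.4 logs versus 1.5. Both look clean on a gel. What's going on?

Most likely the peptide is making the fusion aggregate or obstructing the enzyme, and neither shows on a denaturing gel. Compare both proteins at equal molarity on chloroform-permeabilised cells, then work through these causes.

1. If wall digestion is weaker, spin hard and remeasure the supernatant. Protein loss suggests aggregation, so store it more dilute with 300 mM NaCl.
2. The fusion may prefer a different buffer. Before recloning, compare both proteins' killing in 20 mM Tris and HEPES, each at pH 7.4 and 8.0, over 1 to 12 hours with matched controls.
3. If it stays soluble but digests poorly, move the peptide to the other terminus or add a flexible linker of 10 to 15 residues.
4. If digestion is normal, the peptide may be stuck in xanthan or clipped. Retest on young, well-washed cells in low-salt buffer and check the intact mass.

If nothing helps, screen other peptides or use the original with 0.5 mM EDTA.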